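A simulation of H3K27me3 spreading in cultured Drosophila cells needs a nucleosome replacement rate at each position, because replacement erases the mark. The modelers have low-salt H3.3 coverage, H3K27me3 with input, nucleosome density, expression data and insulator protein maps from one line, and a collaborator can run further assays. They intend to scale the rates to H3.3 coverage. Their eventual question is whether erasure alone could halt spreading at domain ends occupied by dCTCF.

H3.3 reads arise when a position holds a nucleosome, that nucleosome contains H3.3, and extraction recovers it. Coverage is therefore roughly proportional to N × f × e, for occupancy N, H3.3 fraction f and recovery e. The replacement rate k enters only indirectly, since f depends on both variant choice and residence time.

A metabolic pulse of length t instead gives new-histone signal C roughly proportional to N(1 − exp(−kt)). For a short pulse, C/N follows k.

H3.3 and labeling rise together at GAF sites, but at dCTCF-bound domain ends H3.3 peaks where labeling falls. Rates scaled to H3.3 would put rapid erasure where it is probably slow, and the simulation could halt spreading with a barrier created by that error. Build its input as follows.

1. Obtain new-histone labeling, such as CATCH-IT, from the same line.

2. On 200 bp bins of input-normalized H3K27me3, compute T = (L − R)/√min(L, R), giving the side means L and R a positive floor. Screen with 4 kb sides against a threshold from randomly resampled bins, then select each candidate's maximum of |T(4 kb) × T(600 bp)|. Use only sharp transitions.

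3. Align all ends in one direction, checking that active marks and expression are higher outside.

4. Form classes from the proteins within 1 kb, and retain their non-boundary sites as references.

5. Average H3.3, C and N by class. Compare C at the H3.3 peak with its flanks, confirming the expected rise at GAF sites.

6. Account for occupancy once, and assign relative class rates from the corrected labeling.

Without labeling, leave the local rate free and include values below the flanking rate. The dip has no established size and is known only from averages in one cell line. Even a successful simulation would not establish what causes a boundary.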